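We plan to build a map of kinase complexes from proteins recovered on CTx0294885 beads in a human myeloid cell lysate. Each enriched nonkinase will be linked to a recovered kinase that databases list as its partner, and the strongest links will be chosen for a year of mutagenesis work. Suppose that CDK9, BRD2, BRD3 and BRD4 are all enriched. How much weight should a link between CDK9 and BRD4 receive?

A link should reflect only the BRD4 that arrives through CDK9. Write the measured signal as S = B + K + D + O, where B is background, K is carriage by CDK9, D is binding to the ligand, and O is carriage by other complexes or chromatin.

Ligand-free beads give B. Weighting the link by S − B therefore assumes that D and O are zero. That is unsafe, because LY294002 shows that a kinase inhibitor can bind BRD4 directly. CTx0294885 appears to enrich the three BET proteins weakly, although whether it occupies their bromodomains is unresolved.

To separate the terms, treat portions of one lysate with vehicle, saturating JQ1 or MgATP before capture, and measure the BET proteins and CDK9. Loss with JQ1 while CDK9 stays, together with retention when MgATP removes CDK9, points to D. Resistance to JQ1, together with joint loss under a selective CDK9 inhibitor, points to K.

Enter the trio as putative direct binders, with indirect routes still open, and commit to mutagenesis of this link only if competition points to K.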